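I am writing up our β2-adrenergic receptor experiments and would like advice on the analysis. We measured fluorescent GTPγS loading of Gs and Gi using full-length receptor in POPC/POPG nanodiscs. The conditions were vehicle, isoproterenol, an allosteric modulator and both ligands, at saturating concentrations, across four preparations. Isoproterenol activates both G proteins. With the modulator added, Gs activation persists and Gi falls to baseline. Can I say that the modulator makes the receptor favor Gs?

Yes, provided the usual statistics bear it out. A vanished G protein response needs a separate lipid control when it was measured in detergent, because micelles can suppress one coupling while leaving others functional. Your receptor was in nanodiscs, so the comparison was already made in a bilayer and that concern does not apply.

Treat the four preparations as your independent replicates, averaging technical wells within each. For each G protein, compare the three ligand conditions with vehicle using Dunnett's test, with preparation as a blocking factor. Also compare isoproterenol directly with isoproterenol plus modulator, and test whether that change differs between Gi and Gs. A nonsignificant difference from vehicle would not establish a reduction by itself.

Plot the individual preparations with confidence intervals, and include the titrations that establish saturation. You can then write that the modulator selectively suppresses isoproterenol-stimulated Gi activation while preserving Gs activation in POPC/POPG nanodiscs. Claims about signaling in tissue would need their own measurements, but you can go ahead with this biochemical conclusion.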